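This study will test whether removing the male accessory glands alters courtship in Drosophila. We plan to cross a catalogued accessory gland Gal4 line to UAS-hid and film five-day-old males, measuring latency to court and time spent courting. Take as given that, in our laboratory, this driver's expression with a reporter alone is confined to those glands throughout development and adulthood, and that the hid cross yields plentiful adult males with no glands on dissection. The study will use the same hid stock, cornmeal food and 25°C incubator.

A cell-death transgene acts wherever its driver is sufficiently active, whatever the catalogue says. An ablation therefore rests on confined expression, loss of the organ and survival of the animal. When a stock description is the only evidence, the cross can fail outright. The salivary gland drivers AB1-, C147-, T155- and 34B-Gal4 leave no surviving larvae with hid, whereas one unheated hsp70-Gal4 insertion gives glandless larvae that can pupariate.

For our driver, all three requirements are already met. Its specificity comes from the reporter alone, where hid cannot have erased stray cells. Organ loss and survival hold for the hid stock, food and temperature that we will use. A search for another driver would add nothing, and the analysis will proceed in the usual way.

1. Cross the driver to UAS-hid, and produce driver-only and UAS-hid-only controls in the same genetic background.
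2. Rear all groups at matched density on cornmeal food at 25°C, recording the number of adults that emerge.
3. Collect males at eclosion and house them singly for five days.
4. Pair each male with a wild-type virgin female and film for ten minutes, interleaving genotypes at the same time of day.
5. Score the films blind to genotype. Record latency to court and the fraction of time spent courting before copulation or the end of the film.
6. Dissect the males afterwards as routine confirmation of their group, and report any exclusions for remaining gland tissue.
7. Analyse latency as time to an event, censoring males that never court. Compare courtship fractions with recording day as a block, and report effects with confidence intervals against each control.

We will keep the existing driver and schedule the full set of crosses.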